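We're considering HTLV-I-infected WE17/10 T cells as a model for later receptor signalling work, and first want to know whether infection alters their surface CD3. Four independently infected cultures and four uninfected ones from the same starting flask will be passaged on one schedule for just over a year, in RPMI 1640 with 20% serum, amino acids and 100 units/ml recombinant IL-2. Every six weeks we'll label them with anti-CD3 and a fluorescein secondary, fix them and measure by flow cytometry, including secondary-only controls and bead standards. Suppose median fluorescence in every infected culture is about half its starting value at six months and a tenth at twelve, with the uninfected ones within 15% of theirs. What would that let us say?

Antibody staining of intact cells reports surface CD3, with the secondary-only controls defining background and the beads making measurements comparable across dates. A year of passaging can itself change a T-cell line, but your uninfected cultures measure that effect, since they share the starting flask, medium, IL-2 and schedule. They stay within 15% of baseline, while all four independently infected cultures fall by about 90%. Ordinary drift cannot reasonably account for so large and consistent a separation.

You could therefore say that HTLV-I infection causes a progressive reduction in surface CD3 in WE17/10 cultures under these conditions, with the median signal about halved at six months and down tenfold at twelve. This holds whether infection lowers expression within cells or favours the growth of CD3-low cells.

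For the signalling work, treat time since infection as an experimental variable. Bank early, intermediate and late cells with matched controls, and measure CD3 at each experiment, since weaker responses to anti-CD3 may simply reflect fewer receptors.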